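# Albumin can raise the baseline in cell-display binding assays

When you test whether a cell-displayed protein still binds its target in near-physiological albumin, the no-competition baseline may slope upward. In staphylococcal display with 10 nM biotinylated ERBB2 and streptavidin-phycoerythrin detection, high concentrations of human serum albumin raise the signal of proteins that keep binding the target, including unrelated binders of different epitopes. Non-binders stay at background. If you expect a flat baseline, you could mistake the rise for improved affinity or overlook partial competition.

## Why negative controls miss it

Negative controls stay flat because the rise depends on target binding, so subtracting them does not remove it. The mechanism is unknown. One possibility is that albumin raises the effective target concentration, through crowding or reduced loss to plastic. Another is that albumin, or something in its stock, stabilizes or clusters the target so that more stays bound.

## What to do

1. Choose a reference: an unrelated protein that binds the same target but not albumin.

2. Run it beside your candidates and a non-binder through the whole titration, from 0 to 600 µM albumin, including 300 µM, at a fixed target concentration.

3. Read the controls first. If only the reference rises, the baseline is shifting. If the non-binder also rises, suspect nonspecific staining. If the reference falls, suspect interference with the target or detection.

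4. Read each candidate against the reference curve. A candidate that falls while the reference holds or rises suggests competition. The reference reveals the rise but does not correct it, since two binders need not rise in equal proportion.

## How far it reaches

The rise occurs with small helical binders in the system above. Don't assume that it carries over to other targets, target concentrations, scaffolds, hosts, detection methods or albumin sources. Check first by staining the reference and a non-binder at 0 and 600 µM albumin in matched buffer.

## When the usual approach is right

If neither control changes, a flat baseline is reasonable. Ordinary negative controls suffice for a yes-or-no call on binding, because the rise does not make non-binders look positive. When a tight albumin binder's target signal collapses as albumin increases, you can still read that as competition.

## The decision

To interpret the shape of an albumin titration, include the reference at every concentration. Report a shared rise as retained binding, without excluding weak competition, and claim an affinity change only after confirming it by an independent method, such as surface plasmon resonance.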